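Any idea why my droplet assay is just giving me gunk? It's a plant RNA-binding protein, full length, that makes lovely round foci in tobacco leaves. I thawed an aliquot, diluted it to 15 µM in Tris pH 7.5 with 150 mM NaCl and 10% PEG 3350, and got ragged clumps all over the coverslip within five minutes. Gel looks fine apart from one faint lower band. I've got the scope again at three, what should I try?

My best bet is that 15 µM with 10% PEG is pushing it too hard, so any droplets stick and set before they can round up. Leave out the PEG first, since many RNA-binding proteins don't need it.

Before three, thaw a fresh aliquot, spin it for 10 minutes at top speed in the cold, and remeasure the supernatant. Try 1, 3 and 10 µM against 0, 2 and 5% PEG at your current salt, plus one well at 300 mM NaCl. Add protein last and image immediately, then at 5 and 20 minutes. Use PEG-passivated or BSA-blocked glass, as bare glass can make good droplets look ragged.

Look at the stock too, before and after spinning. Clumps there point to freezing or storage damage, which the gel won't show. If most of the protein pellets, use an unfrozen prep in about 500 mM salt.

It may also need the RNA it has in leaves, so try 3 µM without PEG plus 10, 50 and 200 ng/µl total RNA. An A260/280 well above 0.7 suggests it already carries nucleic acid and needs a high-salt or heparin cleanup. I'd ignore the faint band today.

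Round droplets that fuse are your win. If everything still clumps, add NaCl to 500 mM. Clearing suggests reversible assembly, so screen 200 to 400 mM next, while persistence favours aggregation and a fresh prep.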